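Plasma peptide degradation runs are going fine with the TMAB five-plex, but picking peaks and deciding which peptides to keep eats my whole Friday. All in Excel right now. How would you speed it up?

I'd move peak picking into Skyline, which is free, and script the filtering.

1. Define the five TMAB labels as isotope modifications, import your peptide list and raw files, and extract MS1 areas. Save this as a template.
2. Export to R or Python and apply fixed rules, such as mass error under 10 ppm, isotope dot product above 0.9 and starting signal ten times background. Judge quality on the time-zero or control channel so you keep rapidly degraded peptides, and assess products in their strongest channel.
3. Drop Cys, Tyr or His peptides, even unmodified ones, since TMAB impurities can deplete them unevenly, mimicking degradation. Keep them if identical aliquots give five equal channels with negligible iodination or cyanylation.
4. Inspect only flagged peptides, particularly singly tagged ones with overlapping isotope envelopes.

If you'd rather not code, Power Query can apply the same rules in Excel. Before switching, tune the cutoffs against a run you've already scored by hand.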